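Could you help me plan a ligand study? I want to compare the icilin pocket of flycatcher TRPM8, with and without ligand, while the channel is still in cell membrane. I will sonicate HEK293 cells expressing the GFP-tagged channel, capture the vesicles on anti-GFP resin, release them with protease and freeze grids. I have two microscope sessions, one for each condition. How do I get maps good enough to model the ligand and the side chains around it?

Your pocket comparison depends on well-aligned particles, so add size exclusion chromatography before freezing. Avian TRPM8 vesicles give poor signal-to-noise after affinity capture alone, and you could spend both sessions on images too weak to show a ligand. The column greatly improves contrast and distribution, although the reason is unsettled.

Work cold, starting from about a litre of culture per preparation. Concentrate the eluate to 0.5 ml in a 100 kDa filter and spin it at 10,000g for 2 minutes at 4 °C. Run the supernatant over a Superose 6 Increase 10/300 in elution buffer. Pool the void peak, usually at 8.5–9 ml, reconcentrate it to about 30 µl and freeze immediately. Have the ligand ready so that adding it causes no unnecessary delay.

Process both datasets alike, and check that the local density supports side-chain placement before interpreting differences. If the images are clear but a mobile region stays blurred, classify the particles, since the column does not separate conformations. Prepare both conditions from the void pool.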